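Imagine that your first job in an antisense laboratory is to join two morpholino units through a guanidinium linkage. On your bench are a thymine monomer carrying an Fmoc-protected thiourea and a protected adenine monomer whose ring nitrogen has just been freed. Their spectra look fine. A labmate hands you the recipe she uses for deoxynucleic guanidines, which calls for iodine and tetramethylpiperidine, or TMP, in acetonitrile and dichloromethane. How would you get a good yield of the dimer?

A specialist would notice that your ring nitrogen is a secondary amine, whereas her recipe was written for primary ones. Now, what kind of amine is TMP? It is secondary too. We tend to call it non-nucleophilic, but once iodine has generated the carbodiimide, TMP competes with your morpholino for it, and TMP adducts become your chief by-products.

You might suggest adding less, but the rival would still be there. So we switch to N-ethylmorpholine, which has no NH and cannot end up as a stable guanidine. And we use a lot of it. That feels wrong with Fmoc around, yet this base is mild enough that a large excess gives you more dimer with the protecting group still attached.

Work in dry dichloromethane alone, because the thymine thiourea won't dissolve in her mixture. Start with 1.1 equivalents of amine, add 1.2 of iodine, follow with 10 to 20 of N-ethylmorpholine, and put the thiourea in last. Treat those amounts as adjustable. Stir at room temperature, then confirm that your product weighs 33.99 daltons less than the two monomers together.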